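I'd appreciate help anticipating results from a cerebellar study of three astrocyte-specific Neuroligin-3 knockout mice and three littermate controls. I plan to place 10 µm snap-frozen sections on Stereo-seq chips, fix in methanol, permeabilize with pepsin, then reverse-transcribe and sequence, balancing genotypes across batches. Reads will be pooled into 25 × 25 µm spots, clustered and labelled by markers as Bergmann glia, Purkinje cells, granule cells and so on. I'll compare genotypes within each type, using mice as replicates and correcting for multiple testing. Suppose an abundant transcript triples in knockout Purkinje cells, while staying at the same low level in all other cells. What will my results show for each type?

Stereo-seq records where RNA lands, and each pooled spot takes the label of its dominant markers. A Purkinje soma is roughly 20 µm across, with Bergmann glia packed around it, so 25 µm squares will routinely contain both. Purkinje dendrites also intertwine with Bergmann fibres, and RNA spreads somewhat during permeabilization.

Purkinje spots should therefore show nearly a threefold rise, but Bergmann spots will probably rise substantially too. As a rough illustration, if a control Bergmann spot contains one count of its own and four from Purkinje cells, the knockout gives 13 instead of five, a 2.6-fold increase. Molecular layer spots and granule spots bordering the Purkinje layer may also rise, while deep granule layer and white matter should change little.

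This mixing recurs in every mouse, so replication, batch balancing and multiple-testing correction won't remove it. The Bergmann increase could reach significance and look like a direct effect of your astrocyte knockout. Before assigning it to glia, locate the transcript by single-molecule FISH with Purkinje and Bergmann markers.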